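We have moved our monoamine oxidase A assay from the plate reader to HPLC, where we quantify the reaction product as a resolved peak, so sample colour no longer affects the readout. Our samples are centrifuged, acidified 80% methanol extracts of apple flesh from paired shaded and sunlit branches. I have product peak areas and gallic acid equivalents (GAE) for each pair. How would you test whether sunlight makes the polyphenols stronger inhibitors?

Check both sets of extracts for protein, remove any you find, and make the paired comparison on the separated polyphenols. Apple thaumatin-like protein can remain soluble through your extraction, and its isolated fraction inhibits monoamine oxidase A. That inhibition happens during the incubation, so HPLC records it just as a plate reader would. A difference in protein between branches could therefore look like a difference in polyphenol potency.

1. Run each pair side by side on reducing 15% SDS-PAGE, using extract from 20–35 mg of flesh and a lane of sample buffer alone. Expect a Coomassie band near 33 kDa, above the predicted 26 kDa. Mass spectrometry can confirm its identity.
2. Obtain Bradford and Folin–Ciocalteu values for each extract. Use band strength to check Bradford, which suffers from polyphenol interference.
3. Pass 1 mL through a 120 mL Superdex 75 column at 1 mL/min in 20 mM Tris-HCl, pH 7.8, containing 100 mM NaCl. Watch 280 nm and save the protein at about 0.6 column volumes.
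4. Collect the delayed polyphenols at roughly 0.9 and 1.3 volumes. Strip off the rest with 1 mL of 1 M NaOH, neutralising that pool before it degrades.
5. Show that the band is absent from these pools and determine their GAE again. For many samples, ultrafiltration or solid-phase extraction may be easier, provided you validate protein removal and phenolic recovery.
6. Put crude extracts, protein fractions and polyphenol pools through your HPLC assay with matched buffer blanks. Express protein potency in protein units and polyphenol potency in GAE, then compare log IC50 values within pairs.

You can gauge the protein's contribution as crude IC50 × (moles of protein per mole of GAE) ÷ protein IC50. Additivity may fail, so this cannot replace separation. The supporting evidence is confined to one cultivar in vitro and leaves open a role for protein-bound polyphenols, so rely on your own fractions.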